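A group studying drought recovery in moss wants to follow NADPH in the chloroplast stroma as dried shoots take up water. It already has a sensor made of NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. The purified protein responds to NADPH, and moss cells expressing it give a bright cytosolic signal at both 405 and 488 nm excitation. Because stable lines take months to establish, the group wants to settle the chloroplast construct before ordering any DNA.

The usual approach is to add a transit peptide and leave the validated sensor untouched. Its flaw is that a long flexible linker can work in vitro and in the cytosol yet keep the protein from accumulating in an organelle. NTRC–roGFP2 is vulnerable at 45 residues, while 30 residues permits targeting with essentially the same NADPH response. Linker length is therefore the first thing to change.

1. Build the shortened version as the main construct. Join the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order.

2. Order the 45-residue version at the same time, with the same transit peptide. Stronger targeting peptides and new linker compositions are untested extras and should not replace this pair.

3. Image both against a chloroplast marker before committing to stable lines. Diffuse cytosolic fluorescence indicates a targeting problem. Absent fluorescence could also mean poor expression or degradation. Protease protection can confirm that the protein is inside the organelle.

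4. Choose a variant that both localizes and senses. Test the purified dimer with NADPH, since the monomer is unresponsive, and perturb NADPH supply in cells.

5. Make an inactive control with the same linker by changing all four NTRC active-site cysteines to serines. This control still responds to dithiothreitol and peroxide through roGFP2, so those responses cannot prove NADPH sensing.

6. Calibrate the 405/488 nm excitation ratio by full reduction and oxidation within the chloroplast. Image time-matched untreated samples to reveal any drift.

The evidence for shortening is qualitative and limited to one sensor. The mechanism is unknown, and length has not been separated from exact sequence. Treat 30 residues as a starting point, and let the paired images decide whether it suits moss.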